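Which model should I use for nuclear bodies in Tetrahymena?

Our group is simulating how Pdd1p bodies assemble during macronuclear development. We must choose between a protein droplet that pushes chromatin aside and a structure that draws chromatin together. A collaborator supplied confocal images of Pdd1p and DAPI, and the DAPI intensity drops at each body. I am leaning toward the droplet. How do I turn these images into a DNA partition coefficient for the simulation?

Hold off on building in chromatin exclusion, because that drop probably points you in the wrong direction. The same bodies are intensely labeled by an anti-DNA antibody, and FISH shows germline-limited DNA collecting in them. Most likely they are rich in DNA that DAPI reports badly. Nobody knows why, so you can neither rescale your images nor trust a replacement dye without checking it against the antibody.

Ask your collaborator for cells with distinct foci, taken around 12–14 hours after mixing. A brief time course helps, as the bodies mostly vanish by 15–18 hours. The main DNA label should be an antibody recognizing double-stranded DNA regardless of sequence, paired with anti-Pdd1p raised in another species. Keep DAPI for comparison. Titrate antibody and permeabilization to a stable contrast, and suspect poor penetration before modeling a stained rim as a shell.

Segment bodies from Pdd1p alone in individual confocal planes. If DAPI defines the nucleus, fill the holes in that mask. With identical regions for both DNA labels, compute:

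R = (mean body intensity − background) / (mean nucleoplasm intensity − background)

The antibody should give R above 1 and DAPI should give R below 1. Publish both.

Before using the values, require that the antibody signal disappears with DNase, survives RNase, and is absent when the anti-DNA antibody is left out. Request parallel FISH for a repeated eliminated element too, with hybridization preceding Pdd1p staining. That establishes the element's presence, though neither total DNA nor its excision state.

If these checks agree, favor the model that gathers chromatin. Do not enter R as a true partition coefficient, however. This is suggested practice resting on qualitative images, and DNA accessibility and conformation affect antibody binding. Run the simulation across a range of enrichments and see which conclusions hold throughout.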